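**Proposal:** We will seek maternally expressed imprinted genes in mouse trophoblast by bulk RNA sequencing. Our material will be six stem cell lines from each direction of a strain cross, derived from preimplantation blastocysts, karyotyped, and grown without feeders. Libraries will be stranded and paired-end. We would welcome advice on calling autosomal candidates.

**Review:** Inferring a transcript's source from a pooled sample is risky whenever other cells can come along, much as loose bacteria in a flow chamber get scored as attached biofilm. With dissected placenta, the likely passengers are maternal cells bordering the trophoblast. Bulk decidua represents them poorly, so their genes can probably survive correction and appear imprinted in both crosses.

That requires the mother's cells to be in the sample. Your lines will come from embryos that have never invaded the uterus, and there are no feeders to add RNA. Both alleles will be read from cells of embryonic origin.

Call candidates conventionally, with no decidual subtraction. For each gene, take the difference in one strain's allele share between maternal and paternal inheritance, and require a significant bias of at least 0.4 that replicates across lines.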